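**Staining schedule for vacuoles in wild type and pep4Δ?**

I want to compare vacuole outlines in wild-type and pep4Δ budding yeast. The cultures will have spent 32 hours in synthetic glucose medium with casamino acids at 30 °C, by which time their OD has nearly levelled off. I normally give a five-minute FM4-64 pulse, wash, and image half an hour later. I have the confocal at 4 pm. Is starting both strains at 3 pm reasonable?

**Best answer:** Start much earlier. Half an hour suits log phase, but in early stationary phase the dye reaches the vacuole slowly, so chase wild type for about 3 hours. Your pep4Δ cells will be slower still, often retaining surface signal and puncta that resemble fragmented vacuoles. Pilot 3, 4 and 5 hours beforehand, and pick each strain's shortest chase that reliably gives rims matching the vacuoles in transmitted light. Then stagger the pulses to finish together at 4 pm. These timings rest on limited evidence, and waiting longer may not fully label the mutant.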